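Calcium imaging lets neuroscientists ask how a neuron combines artificial light stimulation with a touch to a mouse's whiskers. Cells that favour that touch give roughly the sum of the two responses, while others give less. The reason is unknown, but averaging them turns a selective shortfall into an apparently general one.

Mass spectrometry of kidney lipid is used to compare treatments in Fabry mice. Some forms of the lipid respond well and others, also for unknown reasons, scarcely respond, so the total suggests uniformly mediocre treatments. The biology is unrelated, but each summary disguises where the change lies.

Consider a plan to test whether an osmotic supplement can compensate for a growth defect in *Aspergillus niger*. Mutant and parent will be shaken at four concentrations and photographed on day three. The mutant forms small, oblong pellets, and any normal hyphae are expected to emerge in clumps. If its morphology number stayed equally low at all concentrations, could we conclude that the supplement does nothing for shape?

This number, too, summarises parts that need not agree, and so can mute a substantial change in one. It rewards both roundness and solidity, a measure of how free the outline is of indentations. Roundness could be responding like the treatable lipid. Clumps of new hyphae, meanwhile, would reduce solidity, going beyond dilution to outright subtraction. A useful supplement might be abandoned.

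The conclusion would be premature. With induced gene expression, the score can remain level while shape recovers, because patchy outgrowth offsets the improved aspect ratio. Whether a supplement does likewise needs checking, by separating the measurements made on each pellet. Plot solidity and aspect ratio against concentration and see whether both fall. Rank concentrations by how nearly diameter, aspect ratio and the pelleted share of fungal area match the parent's. Then view the edges under a microscope before interpreting lost solidity as a turn for the worse.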